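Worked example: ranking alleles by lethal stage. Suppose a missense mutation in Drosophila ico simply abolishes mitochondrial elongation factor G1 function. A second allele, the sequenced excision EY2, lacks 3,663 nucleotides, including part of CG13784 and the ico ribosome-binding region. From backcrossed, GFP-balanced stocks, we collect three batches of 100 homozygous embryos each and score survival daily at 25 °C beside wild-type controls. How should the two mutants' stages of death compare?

The stage of death depends on how long functional EF-G1 and its products last. Both kinds of homozygote come from heterozygous mothers, which supply the egg with wild-type RNA, protein and working mitochondria. That supply decays and is diluted by growth, while respiratory complexes already made persist for a time. By assumption, the missense allele adds no functional protein. EY2 should add none either, since its transcript will be degraded or yield a product lacking the ribosome-binding region. Both mutants therefore run down comparable reserves, probably completing embryogenesis and failing as larval growth raises demand.

The partial loss of CG13784 could make EY2 die sooner. To do so, however, it would have to kill, or appreciably weaken, the animal before the maternal EF-G1 reserve runs out. Most fly genes are not zygotically essential that early, and nothing given suggests that this one is. Any later requirement would be hidden by death from loss of ico. The neighbour is thus a possible explanation for an unexpected difference, but a weak reason to predict one.

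Between collection and counting, balancer carriers are removed by their fluorescence, but unfertilised eggs also lack zygotic GFP and could be scored as dead homozygotes. This would inflate apparent embryonic death without shifting the stage at which hatched larvae die, and selecting visibly developing embryos removes it. Arrested larvae may also linger, so stage should be read from mouth hooks or spiracles as well as recording age.

The two mutants should die at about the same stage, most likely as early larvae, while the controls develop normally. A large deletion cannot remove more ico function than a missense mutation that already abolishes it. Distinctly earlier death of the missense homozygotes would challenge the simple loss-of-function assumption, suggesting, for example, interference with the maternal protein.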